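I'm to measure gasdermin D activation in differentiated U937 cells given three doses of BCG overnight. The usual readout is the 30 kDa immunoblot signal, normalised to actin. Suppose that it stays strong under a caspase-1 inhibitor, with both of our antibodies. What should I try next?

I'd be naming a molecule from its size, and a signal can outlast its supposed source if something equally large contributes. An albumin-sized peak carrying an oligonucleotide drug can persist without albumin, possibly because similarly sized proteins bind the drug.

My persistent signal might likewise be another fragment, making me overstate activation and wrongly dismiss the inhibitor. Mycobacteria-infected THP-1 cells can yield two bands there, both seen by two antibodies, with only the upper matching the pore-forming fragment. For U937, that remains a suspicion.

I'll make a U937 reference, starting with 100 ng/mL LPS for four hours and 20 µM nigericin for 30 minutes. I'll run it beside the samples on a 12% Bis-Tris gel, resolving 1–2 kDa differences, and judge inhibition from the co-migrating band alone.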